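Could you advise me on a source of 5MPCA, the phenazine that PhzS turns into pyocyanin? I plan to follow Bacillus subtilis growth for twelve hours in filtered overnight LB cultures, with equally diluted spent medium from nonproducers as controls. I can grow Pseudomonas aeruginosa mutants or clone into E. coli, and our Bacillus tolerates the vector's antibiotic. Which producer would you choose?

Most people would worry about exhausted nutrients, but your matched spent media account for that. Think instead about the fact that you are collecting something that cells normally pass straight on to another enzyme. Removing that enzyme stops the final product, but needn't leave a stock of its substrate. Here, a Pseudomonas phzS mutant may secrete no substantial 5MPCA, and nobody knows why. You could then miss real inhibition, or credit 5MPCA with the work of another secreted product. Experience varies between labs, so measure before trusting any source.

I would put phzA-G, phzM and a late-frameshifted phzS into E. coli K-12, expressed constitutively. Recreate the frameshift at nucleotide 998, because leaving the gene out is untested. Grow overnight in LB at 30 °C with shaking and antibiotic, as yield falls without selection. Spin at 7,000 × g for five minutes, filter at 0.22 µm, and look for m/z 239.0815 by positive-mode LC-MS. Dithiothreitol increases activity, so check that your Bacillus tolerates it, then add it fresh to 5 mM in samples and controls.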